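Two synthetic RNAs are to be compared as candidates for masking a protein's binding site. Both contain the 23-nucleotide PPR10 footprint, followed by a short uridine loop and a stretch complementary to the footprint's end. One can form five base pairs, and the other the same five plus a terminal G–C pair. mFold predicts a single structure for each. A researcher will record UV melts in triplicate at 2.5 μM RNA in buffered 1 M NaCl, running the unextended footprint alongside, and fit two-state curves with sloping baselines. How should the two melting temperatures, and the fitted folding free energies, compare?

Your comparison assumes that both RNAs melt as single molecules. Any hairpin sequence can also form a dimer, and this would not cancel neatly, because the longer construct's dimer gains two G–C pairs. However, a dimer has the same stem pairs per strand as the hairpin, and merely trades two hairpin loops for an internal loop and the cost of association. To compete at 2.5 μM, it would need an advantage of roughly 7 to 8 kcal/mol over two hairpins. A rough estimate is 3 to 5, leaving a few percent dimer at most near the transition, even in 1 M NaCl. An unchanged melting temperature at tenfold higher concentration would confirm this.

The other possible mismatch lies in the baselines. The long unpaired footprint unstacks on heating, and the weaker hairpin may have a shorter folded baseline. The unstacking is gradual and shared by both constructs, so sloping baselines should absorb most of it, while your unextended control will reveal any cooperative transition of its own. The five-pair fit may be less precise, but it is unlikely to err enough to reverse the order.

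You should expect the six-pair hairpin to melt higher, by very roughly 10°C, and to have a more negative folding free energy, by roughly 2 to 3 kcal/mol at 37°C, depending on the neighbouring pair and dangling bases. That makes it the stronger masking candidate, although both hairpins will be less stable at physiological salt.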